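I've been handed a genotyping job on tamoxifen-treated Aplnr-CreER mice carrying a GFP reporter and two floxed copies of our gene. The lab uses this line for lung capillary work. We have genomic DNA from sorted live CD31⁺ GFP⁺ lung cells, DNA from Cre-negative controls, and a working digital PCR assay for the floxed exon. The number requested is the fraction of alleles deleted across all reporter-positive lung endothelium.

Aplnr-CreER labels mainly general capillary (gCap) cells, along with a few percent in arteries and veins. That would matter if I were assigning a bulk signal specifically to gCap cells. Here, though, the target is all reporter-positive endothelium, so labeled arterial and venous cells belong in my sample. The ordinary sort is right, and I need no extra gates. I'll normalize exon copies to a reference locus, divide by the same ratio in Cre-negative controls, and subtract from one. I'll report that as deletion in GFP⁺ lung endothelium.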